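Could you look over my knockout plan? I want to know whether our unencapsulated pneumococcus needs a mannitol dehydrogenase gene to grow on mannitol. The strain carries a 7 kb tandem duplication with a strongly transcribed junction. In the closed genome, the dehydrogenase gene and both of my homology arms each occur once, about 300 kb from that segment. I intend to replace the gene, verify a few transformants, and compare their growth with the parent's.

Your plan is sound. Duplications complicate a knockout when the cassette can enter either of two copies. In pneumococcus, all the recovered insertions can then lie in the first copy, leaving the phenotype unchanged and the second copy untested. Your gene and both arms occur only once, well outside the repeat, so there is one target and an ordinary verified knockout is enough.

Transform the strain and purify a few colonies from independent transformations. Confirm both ends of the replacement by PCR, and check that the intact gene is gone, using the parent as a control. Then grow mutants and parent side by side on mannitol, with glucose cultures to reveal any general growth defect.

If the mutants fail only on mannitol, that supports a specific requirement for the gene, which complementation can confirm. If they grow normally, the gene is dispensable under those conditions. You have no need for copy-specific constructs or junction reporters, so go ahead with the replacement as designed.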